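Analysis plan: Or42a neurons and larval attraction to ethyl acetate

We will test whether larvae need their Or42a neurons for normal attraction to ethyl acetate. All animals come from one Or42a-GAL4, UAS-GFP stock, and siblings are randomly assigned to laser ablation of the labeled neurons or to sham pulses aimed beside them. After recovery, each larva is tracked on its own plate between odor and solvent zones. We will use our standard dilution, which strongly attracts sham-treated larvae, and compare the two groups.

The choice of comparison depends on whether the treated larvae inherit anything that controls do not. That matters when neurons are silenced with UAS-TNT, because the active strain can apparently lower attraction without a driver, even after backcrossing. Such experiments need driverless controls and a dose at which those controls respond normally.

Here both groups are randomized siblings from one stock, and the neurons are removed by laser. Any effect of the transgenes or genetic background is shared, and the sham accounts for handling and laser exposure. We will therefore use the ordinary two-group comparison at the standard dilution.

1. We will fix the sample size in advance, using the variability of sham-treated larvae and the smallest loss of attraction worth detecting.

2. A person unaware of the behavioral scores will verify that the neurons are absent on both sides after ablation and intact after sham treatment. We will report exclusions for each group.

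3. Both groups will be tested in every session, in random order, with matched ages and recovery times. The odor side will alternate, and recordings will be scored blind.

4. Each larva's preference will be (O − S)/(O + S), where O and S are its times in the odor and solvent zones. The larva is the replicate. Animals entering neither zone will be tallied separately by group.

5. We will fit a linear model with treatment and session as factors, and report the ablated-minus-sham difference with a 95% confidence interval. We will also compare crawling speed on odorless agar to check for motor injury.

6. An interval wholly below zero will support the conclusion that these neurons are needed for full attraction. If it includes zero, we will state how large a loss remains compatible with the data. Either conclusion will apply to this concentration, since other doses may recruit other neurons.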